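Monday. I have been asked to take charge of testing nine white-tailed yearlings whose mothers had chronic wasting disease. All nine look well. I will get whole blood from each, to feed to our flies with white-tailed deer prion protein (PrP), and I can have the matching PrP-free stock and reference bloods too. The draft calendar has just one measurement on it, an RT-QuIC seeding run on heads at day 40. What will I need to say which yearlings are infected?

Blood from infected deer makes these flies climb worse and die earlier without turning their heads positive in RT-QuIC. My one scheduled measurement could therefore come back blank for every carrier.

What I really need is several weeks of observation. Each blood goes to third-instar larvae of both stocks, at 250 microlitres of a 1:100 dilution, beside buffer and identically handled reference bloods. I will follow three sets of 15 mated females of equal age at 25 °C. At each session I will tap them down, wait a fixed time and compute (N + top − bottom)/(2N), where N is all flies and the other terms are zone counts. Deaths get tallied three times a week.

My signal is a steeper decline than with uninfected blood, confined to the PrP stock. Negative heads cannot cancel it. Early infection weakens the effect, so unaffected flies mean only "not detected". I have no established false-positive rate to lean on, so I will request lymphoid immunohistochemistry for every yearling I flag.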